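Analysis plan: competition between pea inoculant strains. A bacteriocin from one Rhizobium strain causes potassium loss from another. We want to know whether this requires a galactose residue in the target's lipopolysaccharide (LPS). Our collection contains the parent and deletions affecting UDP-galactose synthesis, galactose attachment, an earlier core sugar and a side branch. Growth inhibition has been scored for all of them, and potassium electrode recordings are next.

We will not treat all galactose-related deletions as receptor-free. Removing a transferase prevents attachment, but removing a precursor supplier may leave enough receptor for nearly normal efflux and falsely suggest that galactose is unnecessary.

1. We will classify each gene as a backbone transferase, branch modifier or precursor supplier.
2. Candidate negative controls will be transferase deletions acting at or before the galactose, preferably resistant in both growth and efflux. Supply and branch mutants will count as possible responders.
3. Every strain will be piloted at the final dose and duration. This step decides the controls, because partly sensitive strains can lie at opposite extremes of efflux, and fully sensitive strains can show reduced efflux. Moles added will equal molecules per cell × cell number ÷ 6.022 × 10²³.
4. We will start with about five billion washed, mid-log cells in 6 ml at 28°C, which suits Rhizobium. We will avoid high salt, which can prevent binding. After about five minutes of potassium reaccumulation and one minute of stable baseline, we will add bacteriocin and record every five seconds for seven minutes. Each strain will also be recorded untreated.
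5. Traces will be zeroed at addition. Relative response will equal (treated mutant slope − untreated mutant slope) ÷ (treated parent slope − untreated parent slope), using initial slopes from at least three independent runs. Only strains matching their untreated controls will be called non-responders.
6. If the supply mutant responds, we will compare it with the galactosyltransferase deletion and analyse its LPS. A flat transferase trace together with residual galactose in the supply mutant would support a galactose requirement.

The evidence behind this design concerns colicin N in E. coli K-12 at one low dose, so our pilot must establish both the conditions and the strain ranking. Growth will be reported separately, since a flat trace does not guarantee normal growth.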